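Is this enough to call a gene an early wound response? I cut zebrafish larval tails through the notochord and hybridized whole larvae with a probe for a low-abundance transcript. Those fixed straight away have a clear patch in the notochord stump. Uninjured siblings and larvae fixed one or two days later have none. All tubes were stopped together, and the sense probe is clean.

Calling it a wound response now could mistake a change in reagent entry for a change in transcription. Your only positive larvae are those with an open notochord. Intact or healed ones may contain the RNA and still stay white, which a clean sense probe cannot rule out.

Optimize on the healed larvae. In Xenopus tails, day-one and day-two signal can be recovered by combining a 15-minute proteinase K digest, washes of 10 minutes each in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. That recipe has limited support even in frogs, so titrate the enzyme for fish. Try 10 µg/mL at room temperature, and reduce it if the regenerating tip frays. End development earlier if the sense larvae take up color, and carry fresh cuts along as positives.

Also cut some uninjured larvae after fixation. Specific staining there shows that the transcript was present before any wound. Confirm any later disappearance by hybridizing on sections, since whole-mount intensity may still reflect unequal access.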